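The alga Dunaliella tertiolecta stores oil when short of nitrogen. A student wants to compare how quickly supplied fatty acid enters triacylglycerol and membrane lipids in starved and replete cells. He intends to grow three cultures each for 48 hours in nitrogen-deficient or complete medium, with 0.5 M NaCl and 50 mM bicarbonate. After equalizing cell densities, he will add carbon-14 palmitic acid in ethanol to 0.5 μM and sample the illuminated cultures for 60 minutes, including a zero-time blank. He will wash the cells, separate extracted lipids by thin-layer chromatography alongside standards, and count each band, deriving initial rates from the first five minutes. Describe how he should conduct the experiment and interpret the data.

Let's follow a starved cell. After 48 hours it has largely stopped dividing and is storing starch and oil, while its replete counterpart is building membranes. We keep each in its own medium, light and temperature while equalizing densities, so both retain those states.

Now palmitate arrives. Could it drive oil synthesis itself? We are adding 0.5 nmol per ml, which at an illustrative two million cells per ml is about 0.06 pg per cell. Each cell already holds roughly several picograms of lipid, so the whole dose is around a percent or two of that. Appreciable feeding or detergent effects would probably need tens of micromolar or more. With ethanol matched and near 0.1% or below, we can treat this as a tracer.

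That small dose could run out, however. We therefore sample at about 0, 1, 2, 3 and 5 minutes, then at intervals to 60, and count the medium to confirm that our fitted points precede substantial depletion. A later plateau need not mean that synthesis has stopped.

At harvest, our wall-less cell would burst in water and keep metabolizing if left warm. We chill it immediately, wash gently in cold medium containing 0.5 M NaCl and defatted albumin, and extract promptly. The zero-time blank receives label and identical handling, and chromatography separates adhering free palmitate from esterified label.

The plan should work as intended. We subtract the blank from each band, convert counts to picomoles per million cells using the supplied specific activity, and compare linear initial slopes across the three cultures per condition. We expect starvation to increase incorporation into triacylglycerol relative to membrane lipids, with replete cells favouring membranes. We report both absolute rates and each class's share of esterified label, since uptake may differ. These rates describe supplied palmitate, rather than total lipid synthesis, and later shifts between bands may also reflect acyl transfer.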